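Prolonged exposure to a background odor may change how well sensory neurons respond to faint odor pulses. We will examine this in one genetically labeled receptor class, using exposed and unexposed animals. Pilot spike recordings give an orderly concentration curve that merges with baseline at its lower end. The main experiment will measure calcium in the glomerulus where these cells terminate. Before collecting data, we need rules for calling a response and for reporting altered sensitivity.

**Response rule.** A calcium response may count even where pilot spiking was undetectable. Requiring both would set threshold too high, because every glomerular measurement combines many axons, whereas each recording contributes just one. We will treat the labeled terminals as one region, average ΔF/F across presentations per animal, and accept signals that surpass solvent and scale with concentration, seeking downstream confirmation where practical.

**Expected reach.** The pilot curve and its confidence limits will supply a plausible undetected rate increment, Δr. Dividing by the between-trial standard deviation, σ, and multiplying by the square root of axon number gives d′ = Δr√N/σ. Common noise, incomplete labeling and weak optics all reduce the benefit. No general threshold shift is established, so our dilutions will extend on both sides of the prediction.

**Sensitivity rule.** Both groups will also provide full spike dose-response curves. Adaptation can lower evoked firing while terminal calcium holds steady, so unchanged fluorescence cannot establish unchanged sensitivity. For any mismatch, we will first consider presynaptic inhibition, synapse number and calcium handling in the terminals.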